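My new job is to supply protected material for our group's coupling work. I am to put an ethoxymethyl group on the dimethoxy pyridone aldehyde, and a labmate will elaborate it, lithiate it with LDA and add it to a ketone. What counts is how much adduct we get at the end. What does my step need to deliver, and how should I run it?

I need the O-ether. My instinct would be silver carbonate in benzene, but with 4-formyl-3,6-dimethoxy-2-pyridone that puts this group solely on nitrogen, and the N-protected derivative won't add to the ketone. Diisopropylethylamine in DMF prefers oxygen about four to one on this substrate.

So I'll skip silver and use DMF at 0.3 M, with 2 equivalents of the amine and then 3 of chloromethyl ethyl ether (a volatile carcinogen, so in the hood). After 3 hours at room temperature, I'll separate the isomers on silica and hand over only the O-ether.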